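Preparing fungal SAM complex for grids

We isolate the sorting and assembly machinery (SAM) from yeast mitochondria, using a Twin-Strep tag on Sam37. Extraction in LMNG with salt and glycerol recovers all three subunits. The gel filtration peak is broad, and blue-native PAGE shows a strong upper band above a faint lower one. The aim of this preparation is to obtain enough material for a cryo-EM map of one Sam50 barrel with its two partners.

The usual approach is to keep the late column fractions and discard large particles during classification. This wastes much of the sample, because the upper band probably contains artificial dimers. In detergent, SAM can pair upside down through exposed barrel strands. Suppress this with arginine from the moment of extraction.

1. Prepare cold buffers, checking pH after adding arginine because it can shift. Reserve some membranes for an arginine-free control.
2. Suspend membranes at about 10 mg/mL protein in 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 10% glycerol, protease inhibitors and **200 mM arginine**. Add LMNG last, to 2%, and mix for 1.5 hours. This order matters most, since arginine probably weakens nonspecific contacts but is not known to reverse pairing.
3. Clarify and bind to Strep-Tactin. Wash with 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 1 mM EDTA, 0.02% GDN and 200 mM arginine. Elute in that buffer plus 2.5 mM desthiobiotin, so that protection continues throughout capture.
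4. Run size exclusion in 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN. Arginine can now be omitted. Concentrate to 5–6 mg/mL.
5. Compare both preparations by blue-native PAGE, including the final concentrates, because those are what you will freeze. Expect enrichment of the lower band rather than complete conversion. The optimal dose is unknown, so adopt the lowest that gives mostly single complexes.
6. Confirm all three subunits by SDS-PAGE, since subunit loss also produces a smaller species. Inspect 2D classes for remaining pairs.

For a new target, find candidate additives by heating purified protein from 20 to 95 °C at 1 °C per minute, following unfolding and aggregation alongside buffer and water controls. Test hits from extraction onward by blue-native PAGE, because stability does not establish oligomeric state.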